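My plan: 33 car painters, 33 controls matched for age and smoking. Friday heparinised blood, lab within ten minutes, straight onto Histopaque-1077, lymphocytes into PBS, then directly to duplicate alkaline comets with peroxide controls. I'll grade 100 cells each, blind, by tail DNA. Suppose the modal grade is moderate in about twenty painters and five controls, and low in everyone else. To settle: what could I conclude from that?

The alkaline comet detects strand breaks and alkali-labile sites, which let DNA migrate out of the nucleoid. Dying cells also fragment their DNA, so could the tails reflect death? To shift the modal grade, a large share of cells would have to be dying, mainly in painters. Lymphocytes separated from minutes-old blood and assayed directly are typically around 95% viable or better, dead cells tend to sink through Histopaque, and both groups are handled alike. Dead cells also tend to give extreme tails. Cell death is not a credible explanation here.

The result is about 61% of painters against 15% of controls with a moderate modal grade, a fourfold difference (p below 0.001, taking the person as the unit).

I could conclude that these painters have more lymphocyte DNA damage than controls of similar age and smoking habit, consistent with genotoxic exposure at work. Friday samples reflect recent, largely repairable damage at the end of a working week. They do not identify the responsible chemical or measure cancer risk.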